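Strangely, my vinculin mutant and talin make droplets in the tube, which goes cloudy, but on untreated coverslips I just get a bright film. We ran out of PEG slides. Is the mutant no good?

The mutant is probably fine. Cloudiness and droplets in the tube suggest it is working, and condensates readily wet bare glass and spread into a bright film. You can passivate your coverslips without PEG slides:

1. Clean them with 2% Hellmanex or 1 M KOH for about 20 minutes, then rinse thoroughly with water.
2. Assemble the chamber and incubate with 1 to 2 mg/mL beta-casein or 10 mg/mL BSA for 30 minutes.
3. Rinse three times with assay buffer, never letting the surface dry. Remove most of the liquid just before loading, since dilution can dissolve droplets.
4. Add freshly mixed proteins, seal against evaporation, and image after 5 to 15 minutes.

For a quick check, focus 10 to 20 µm above the untreated glass straight after loading. Round droplets that settle and flatten on contact confirm wetting. If you see none, the glass may be depleting your protein, so use a deeper well as well as blocking.

If droplets still spread, try 0.1 mg/mL PLL-g-PEG for 30 minutes on plasma-cleaned glass, or 0.5 to 1% Pluronic F-127 on hydrophobically silanised glass. Pluronic coats bare glass poorly.

Run each protein alone on the blocked surface too. I would only suspect the mutant if it turns cloudy by itself or gives irregular clumps that never fuse.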